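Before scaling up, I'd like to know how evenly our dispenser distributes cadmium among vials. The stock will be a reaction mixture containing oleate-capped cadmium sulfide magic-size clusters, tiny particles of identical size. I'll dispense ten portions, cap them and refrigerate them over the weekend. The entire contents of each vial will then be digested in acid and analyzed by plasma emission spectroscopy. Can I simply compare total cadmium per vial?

You can, and the usual calculation is the right one.

Handling matters for these oleate-capped CdS clusters when you need to know which particles you have. Purification with isopropanol and toluene sometimes leaves ordinary quantum dots among them, and a change of temperature switches them between two structures. Reports vary from one laboratory to the next, so someone doing structural analysis should check their own absorption spectra before and after purifying, storing and measuring.

You are digesting everything in each vial. Nothing is precipitated or poured away, and a structural switch over the weekend cannot change the number of cadmium atoms. The digestion destroys the particles, so their earlier form has no bearing on the signal.

Use your normal complete digestion for oily samples, with the usual blank and acid-matched standards. Multiply each measured concentration by the final digest volume and any dilution factor to get cadmium per vial. Divide the standard deviation of the ten values by their mean, and approve the dispenser if that spread meets your tolerance.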